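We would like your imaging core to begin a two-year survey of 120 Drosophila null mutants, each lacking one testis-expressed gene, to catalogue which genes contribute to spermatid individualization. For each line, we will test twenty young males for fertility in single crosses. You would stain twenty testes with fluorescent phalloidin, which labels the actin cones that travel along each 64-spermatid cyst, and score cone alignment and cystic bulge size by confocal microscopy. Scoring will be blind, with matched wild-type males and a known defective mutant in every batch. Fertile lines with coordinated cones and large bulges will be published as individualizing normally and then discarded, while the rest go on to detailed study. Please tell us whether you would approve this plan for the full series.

The decision turns on whether a line could pass your tests and still individualize badly, because those lines will be published as normal and then lost. Blind scoring and controls in every batch deal with observer bias and staining variation. Age is matched, and a background mutation that produces a false defect can be caught during detailed study. None of those would hold up approval.

A false pass is more troubling. Individualization must strip out cytoplasm and wrap each spermatid in its own membrane, whereas phalloidin shows the machinery doing the work. A mutant affecting membrane remodelling could have aligned, moving cones and still leave tails sharing a membrane or retaining cytoplasm.

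Would bulge size reveal that? It should reveal a gross failure to collect cytoplasm, but size also depends on how much the cyst started with, how far the cones have travelled and how quickly the contents are degraded. A mutation can change any of these, so a large bulge does not establish that little was left behind.

Would fertility catch the remainder? Males generally make considerably more sperm than a single cross requires, so a line could lose a substantial share and remain fertile. Your known defective mutant does not close the gap either, since it shows only that you can detect its particular defect. More males or more testes would repeat the same blind spot.

I am confident that your screen will find severe defects and disorganized cones. I cannot say how many lines would pass wrongly, but partial defects are a realistic risk across 120 genes, and they belong in a catalogue of genes that contribute to the process.

I would therefore approve the series only with a direct check of the finished product. For each passing line, examine cross-sections of mature cysts from a few males by electron microscopy, scoring blind against wild type for the fraction of tails separately wrapped and cleared of cytoplasm. Keep each stock until that result is in, and call it normal only then.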